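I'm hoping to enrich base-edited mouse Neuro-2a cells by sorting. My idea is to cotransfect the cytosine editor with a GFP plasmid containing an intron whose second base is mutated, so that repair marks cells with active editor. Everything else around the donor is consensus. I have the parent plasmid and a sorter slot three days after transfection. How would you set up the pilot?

Redesign the plasmid before using that slot. One donor substitution between consensus flanks will probably leave a large share of transfected cells green without any editor, so you would mostly be sorting for transfection. Such mutations wreck natural genes, but good flanks likely preserve U1 binding, and plentiful plasmid makes partial splicing enough.

1. Start from two hits, either both donor bases or one donor base plus a flank. Choose them so that one cytosine edit leaves a tolerated single hit. Full repair is unnecessary.

2. Clone several candidates and their predicted edited forms. Transfect them without editor, including the parent and a transfection marker. Keep a pair that goes from background to strongly green. Support comes from just one intron, so do this in your Neuro-2a cells.

3. Divide percent positive with editor by percent positive for the cloned edited form, keeping gates fixed, and note intensity.

4. Check that nickase alone stays dark. Sequence the edited reporter, and clone and test bystander products, since nearby exon edits can abolish GFP.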